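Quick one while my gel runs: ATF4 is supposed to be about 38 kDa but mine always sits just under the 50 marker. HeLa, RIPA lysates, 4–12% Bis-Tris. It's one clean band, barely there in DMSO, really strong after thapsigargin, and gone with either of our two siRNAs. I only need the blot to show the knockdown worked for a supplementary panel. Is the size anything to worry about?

No, that's where ATF4 normally runs. The 38 kDa figure is calculated from the sequence, and the protein usually appears at about 45 to 50 kDa, probably largely because it is acidic and migrates anomalously in SDS. Prestained markers also shift a little between MOPS and MES buffers.

A single band that is induced by thapsigargin and lost with two independent siRNAs is about as convincing as antibody validation gets, so you don't need another experiment.

For the panel, show the non-targeting control and both siRNAs under thapsigargin, with a DMSO lane for reference. Mark the actual ladder positions, note in the legend that ATF4 migrates just below 50 kDa, and keep the uncropped scan for the journal.

If you're reprobing this membrane, actin and tubulin both run close to ATF4, so vinculin or a total protein stain before blocking makes an easier loading control.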